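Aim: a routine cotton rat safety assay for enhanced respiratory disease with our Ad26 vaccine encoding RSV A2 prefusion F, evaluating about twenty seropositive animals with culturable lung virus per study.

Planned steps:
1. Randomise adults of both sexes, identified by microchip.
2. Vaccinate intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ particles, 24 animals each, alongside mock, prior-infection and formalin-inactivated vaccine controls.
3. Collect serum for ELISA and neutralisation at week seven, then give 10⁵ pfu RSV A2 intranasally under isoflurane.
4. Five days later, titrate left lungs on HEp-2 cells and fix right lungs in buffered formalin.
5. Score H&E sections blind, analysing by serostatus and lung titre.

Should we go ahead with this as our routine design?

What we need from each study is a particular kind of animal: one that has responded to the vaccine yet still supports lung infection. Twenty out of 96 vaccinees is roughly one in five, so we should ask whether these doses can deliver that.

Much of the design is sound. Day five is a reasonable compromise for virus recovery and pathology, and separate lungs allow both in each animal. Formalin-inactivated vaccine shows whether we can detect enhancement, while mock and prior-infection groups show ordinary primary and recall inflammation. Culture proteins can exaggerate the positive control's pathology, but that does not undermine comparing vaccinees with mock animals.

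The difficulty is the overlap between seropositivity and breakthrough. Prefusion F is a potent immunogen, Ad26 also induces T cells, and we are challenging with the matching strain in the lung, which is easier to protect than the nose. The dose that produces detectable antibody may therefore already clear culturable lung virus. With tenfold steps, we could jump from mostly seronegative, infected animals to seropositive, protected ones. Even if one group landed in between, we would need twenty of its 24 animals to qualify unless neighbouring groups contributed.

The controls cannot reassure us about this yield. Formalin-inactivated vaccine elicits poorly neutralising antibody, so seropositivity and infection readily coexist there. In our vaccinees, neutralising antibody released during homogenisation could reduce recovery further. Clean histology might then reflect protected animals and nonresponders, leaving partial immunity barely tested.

We should therefore ask what could widen the overlap as well as locate it. Dose controls how many animals respond, but if nearly every responder clears A2 from the lung, no spacing will give us twenty. The other thing we control is how well that response fits the challenge virus. Antibody raised against A2 F is likely to be somewhat less effective against subgroup B, so a weak responder could be seropositive and still carry culturable virus. Changing strain alone would probably fail, because F is conserved enough for the higher doses to cross-protect. Raising the inoculum is a poor substitute, as it risks more inflammation in every group and could obscure the pathology we want to score. We need the mismatch and the weak response together.

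I would redesign the assay with two changes. We should use a subgroup B challenge at the usual 10⁵ pfu, including in the controls, and move most vaccinees to doses at the edge of seroconversion, retaining some at a protective dose. I cannot place that edge from these facts, so we should find it in a pilot with two- to threefold steps at the low end. The pilot's yield of seropositive, culture-positive animals will then set the group size needed for twenty.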